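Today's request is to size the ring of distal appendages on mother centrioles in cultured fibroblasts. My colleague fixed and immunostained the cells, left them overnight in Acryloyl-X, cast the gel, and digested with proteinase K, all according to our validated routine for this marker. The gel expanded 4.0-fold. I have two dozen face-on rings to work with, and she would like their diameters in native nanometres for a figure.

Does the overnight incubation matter? It would worry me with a separate 0.1% methacrolein treatment at 37 °C, where going much past 7–10 minutes leaves centrioles less expanded than their gel. But she used Acryloyl-X, for which overnight treatment is standard, and I have no grounds for importing another reagent's time limit. I will measure each ring from peak to peak, divide by 4.0, and send her the mean and spread. Her protocol can stay as it is.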